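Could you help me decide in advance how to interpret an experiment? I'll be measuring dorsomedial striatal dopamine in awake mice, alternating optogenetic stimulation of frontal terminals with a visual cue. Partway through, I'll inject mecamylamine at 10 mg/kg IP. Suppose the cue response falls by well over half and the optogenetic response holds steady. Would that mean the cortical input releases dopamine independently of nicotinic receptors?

Your positive control uses a different stimulus from the one you want to draw a conclusion about. It shows that the injection acted somewhere, without establishing an adequate block at the terminals you are driving. The pattern you describe is the expected one, yet about 60% of that same optogenetic response disappears when mecamylamine is infused at the recording site. Independence would probably be the wrong conclusion.

I would plan the test this way:

1. Use a combined fiber and drug cannula, and collect 7.5 minutes of baseline at one stimulus every 30 seconds.
2. Infuse 2 µg/µL mecamylamine at 0.06 µL/min, retesting once it has flowed for about 10 minutes.
3. Give the same mice matching saline sessions, and compare the fraction of baseline remaining.
4. Try an unrelated blocker such as DHβE, since concentrated mecamylamine might act off target.

If both blockers reduce the response beyond saline, report a nicotinic component, even with a flat result from the injection.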